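A cartridge filter rated at twenty micrometres can hold back a substantial share of marine bacteria only one micrometre wide. It is installed to remove larger plankton, but its fibres probably catch small cells too, so the collected water understates their numbers.

A crab's hormone-storing organs suffer a comparable loss. One hormone is concentrated in small regions easily torn away in dissection, especially around the molt, when the tissue is fragile. Incomplete organs can then look as though they have released it.

In both cases, preparation removes some of the target, and the shortfall is mistaken for biology.

**Worked case**

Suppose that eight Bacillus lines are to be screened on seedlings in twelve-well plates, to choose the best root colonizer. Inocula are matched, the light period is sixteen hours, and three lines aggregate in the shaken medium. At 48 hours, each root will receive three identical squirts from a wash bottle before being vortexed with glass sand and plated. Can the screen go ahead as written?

Identical handling need not produce identical losses. The wash, like the prefilter, is meant to exclude unwanted material, while the aggregating lines resemble the fragile organs in having more to lose. Their biofilms can be thicker than the root and largely come away under a squirt. Their counts would read low, and the best line might be dropped.

An anatomist can exclude incomplete organs, but excluding stripped roots could eliminate whole lines. The screen needs gentler handling and a second measurement.

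Replace the squirts with two slow dips, and tolerate any clumps that remain. Image extra seedlings in their wells and after dipping. For each line, transfer six additional colonized seedlings to fresh medium, each with a sterile partner and no other inoculum. Shake at about 90 rpm for 48 hours, then dip and plate the partners. Where rankings conflict and images reveal heavy shedding, treat direct counts as lower bounds and favour the lines that spread best.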